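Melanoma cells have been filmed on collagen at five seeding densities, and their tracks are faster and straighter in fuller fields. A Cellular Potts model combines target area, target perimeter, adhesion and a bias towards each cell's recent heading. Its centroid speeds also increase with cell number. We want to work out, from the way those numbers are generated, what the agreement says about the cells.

Rerun the entire density series with connectivity enforced and nothing else altered. The need for this follows from the update rule.

A cell is a set of N pixels sharing a label, with centroid r = Σxᵢ/N. Its speed is |r(t+Δt) − r(t)|/Δt. Neither expression requires the pixels to touch.

Area penalties count pixels, while perimeter penalties charge only a finite price for separation. Propulsion can pay that price. A blocked cell can therefore advance in pieces through its neighbours while its centroid traces an ordinary path. Crowding multiplies such encounters, so speed can rise where intact cells would slow down.

Accordingly, measure f(ρ), the fraction of cells with multiple connected components at density ρ, respecting periodic boundaries. If enforcing connectivity removes both fragmentation and the speed-up, treat the agreement as artefactual. Passing through neighbours need not straighten tracks, so speed rising without persistence is a further warning.

Since forbidding moves also affects motility, recheck isolated cells and recalibrate as necessary. This argument does not give the error's size, which you must measure across plausible propulsion strengths and contact energies.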